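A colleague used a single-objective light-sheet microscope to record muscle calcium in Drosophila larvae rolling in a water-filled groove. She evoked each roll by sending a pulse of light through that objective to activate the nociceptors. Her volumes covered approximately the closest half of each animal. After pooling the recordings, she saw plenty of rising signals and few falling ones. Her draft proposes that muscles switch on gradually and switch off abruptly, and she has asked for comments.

The recordings cannot yet support abrupt shutoff, because the stimulus probably kept most relaxation out of sight. Rolling is directed toward the side where nociceptive input arrives. With stimulation through the lens, around four fifths of rolls present muscles entering the C-bend. They crowd together there, become indistinguishable, and lengthen beyond the imaged depth. Acquiring volumes does not help when those volumes omit the far side.

The most valuable change is to evoke rolls through the downstream Goro command neurons, which can expose either phase. Otherwise, she should allow about sixty nociceptor-evoked rolls to obtain ten relaxing views. That estimate has a slender basis in second instars, and she should count her own yield with either trigger. The idea that nearer nociceptors are driven harder is still a hypothesis.

She should aim for about 60 time points per second to follow a rotation of roughly 1.6 seconds. Before rejecting any recordings, she should tabulate their direction and, separately, their visible phase. Similar numbers in each direction do not establish that both phases were covered. Contracting and relaxing views then need separate analyses.

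An active muscle must both brighten and shorten, and tracked ΔF/F from several identifiable muscles should increase on approach to the bend. To compare rolls, she should set t0 when a middle segment's ventral midline is centered, measure the interval T until it is centered again, and calculate phase = (t − t0)/T. Onsets belong only to contracting views, while claims about shutoff require relaxing ones. Any muscle without a signal is simply undetected in that phase.

Finally, she should confirm that segmental homologs activate nearly together, that recruitment runs ventral to dorsal on one flank and dorsal to ventral on the other, and that reversing direction mirrors the pattern.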